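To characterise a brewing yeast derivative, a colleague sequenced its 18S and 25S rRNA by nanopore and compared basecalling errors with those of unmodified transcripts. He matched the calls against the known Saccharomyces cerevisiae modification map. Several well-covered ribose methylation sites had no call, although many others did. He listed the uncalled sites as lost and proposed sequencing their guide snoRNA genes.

First process the parental yeast identically and ask whether each of those exact sites is called. Detecting other ribose methylations does not settle this, because identical modifications can give different signals. In E. coli, RNA002 with ELIGOS normally detects m6A2030 but misses m6A1618. Yeast needs its own calibration, and reports from different labs are mixed, so he should check that the parental calls repeat. Sites uncalled in both strains are undetermined. Only well-covered sites called in the parent and absent from the derivative are candidate losses worth confirming and tracing to snoRNA genes.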